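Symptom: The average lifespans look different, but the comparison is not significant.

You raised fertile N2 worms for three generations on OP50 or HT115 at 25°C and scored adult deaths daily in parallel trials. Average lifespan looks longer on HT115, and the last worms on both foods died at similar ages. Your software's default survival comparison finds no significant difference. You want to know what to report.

**Likely cause:** The default is usually logrank, which suits a constant ratio of death rates. At 25°C, food mainly affects deaths before about day 10. Later deaths can mask a gain of around 15% in mean lifespan.

**Remedy:**

1. Run the early-weighted generalized Wilcoxon test in R: `survdiff(Surv(day, dead) ~ food + strata(trial), data = worms, rho = 1)`. Label it post hoc and keep the logrank result beside it.
2. Give the difference in Kaplan-Meier means, its confidence interval, and the ages at 75% mortality. Neither the logrank p-value nor a single hazard ratio shows that the difference is small.
3. Plot daily mortality, −ln(1 − deaths/number at risk), averaged over trials, on a log axis against age. Look for an early gap that closes, and check that it recurs in individual trials. This matters because the evidence for the pattern comes from one laboratory.
4. Confirm any benefit in a fresh trial with Wilcoxon declared primary.

**Caution:** Parallel lines or late separation favor logrank. Never choose a test for its smaller p-value.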